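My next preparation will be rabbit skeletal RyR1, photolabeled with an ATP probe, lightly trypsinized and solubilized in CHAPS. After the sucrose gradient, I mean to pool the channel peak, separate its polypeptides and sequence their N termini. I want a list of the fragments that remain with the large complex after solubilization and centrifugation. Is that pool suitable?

Yes, it is. Restricting analysis to the peak misleads people who are mapping label over the entire channel, because most of one heavily labeled fragment stays higher in the gradient even though the peak does not move. You are asking which pieces remain with the complex, so the peak is exactly the material you need, and whatever has departed falls outside your question. Pool those fractions, run the gel and sequence the stained bands, whether labeled or not. Report the RyR1 pieces as the fragments retained under your conditions.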